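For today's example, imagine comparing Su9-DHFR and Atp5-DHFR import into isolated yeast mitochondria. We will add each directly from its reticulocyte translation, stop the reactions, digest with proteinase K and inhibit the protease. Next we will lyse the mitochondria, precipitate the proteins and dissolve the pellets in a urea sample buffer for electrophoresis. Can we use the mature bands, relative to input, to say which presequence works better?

Most of you would simply quantify the bands, and you would be right. Ammonium sulfate precipitation and urea distort this comparison when applied to the reticulocyte-made precursors before import, because Su9-DHFR then imports less well and Atp5-DHFR imports better.

But look at our order of events. Both precursors meet the mitochondria untreated, and import and digestion are over before any urea appears. Nothing we do then can change what entered. So work up all samples alike, check the control without membrane potential, and compare protected mature protein relative to input.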